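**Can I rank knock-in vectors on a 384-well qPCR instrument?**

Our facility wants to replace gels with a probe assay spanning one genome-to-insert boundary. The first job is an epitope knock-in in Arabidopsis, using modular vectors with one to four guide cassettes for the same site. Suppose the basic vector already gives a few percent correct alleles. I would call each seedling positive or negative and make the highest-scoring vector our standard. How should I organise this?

Use the plates to find candidates, but rank the vectors on complete alleles. Your probe assay is still a junction PCR. A plant with one correctly repaired arm can score positive even if its other end is joined imprecisely.

That matters especially when cassette number varies. At ROS1 in Arabidopsis, where a lone guide works well, three or four cassettes give severalfold fewer precise knock-ins while the junction-positive fraction stays high. Your top-scoring vector therefore need not supply the most usable plants.

The decline is known from that locus, with floral dip into a DD45-driven Cas9 line, mostly overlapping guides and 1 kb arms. Not every lab gets the same result, so build a check into this first job:

1. Assemble two vectors with an identical donor, one carrying a single cassette of your best guide and the other carrying three.
2. Transform them side by side into the same Cas9 line.
3. Collect several hundred first-generation transformants per vector. Increase that if precise events are rarer than a few percent.
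4. Run your probe assay on every plant, recording the total screened as well as the positives.
5. Take the positives into a conventional PCR with primers outside both homology arms, allowing enough extension time for the entire edited allele. You will still need gels or another way to examine these products.
6. Call a plant precise only if it gives the correct full-length knock-in product.
7. For each vector, divide precise plants by all transformants screened, and choose on that fraction.

Steps 5 and 6 matter most, because even a flawless measurement of one boundary cannot tell you about the other. Assuming the basic vector is as efficient as you describe, keep it as the standard for this target until step 7 gives you a reason to switch.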